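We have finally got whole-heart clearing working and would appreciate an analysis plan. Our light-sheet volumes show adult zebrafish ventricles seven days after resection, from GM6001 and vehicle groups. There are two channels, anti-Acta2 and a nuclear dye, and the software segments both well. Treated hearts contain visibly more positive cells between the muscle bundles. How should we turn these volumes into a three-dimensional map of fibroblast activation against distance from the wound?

Neither of your two channels identifies a fibroblast. That matters because the interstitial Acta2+ cells gained under GM6001 do not carry a col1a2 reporter, while fibroblasts responding to resection express more postnb and fn1a/b with no detectable gain in acta2. You would be mapping the wrong cells.

Prepare new hearts with col1a2 and fli1a reporters, the latter to distinguish collagen-expressing endocardium. Include uninjured controls and both treatments at days three and seven. Check that vascular smooth muscle stains at depth, then mask it. Inspect roughly 650 cells per heart in optical slices, since projections create false overlap, and divide Acta2+ col1a2+ cells by total Acta2+ cells. Very little overlap is likely, but support comes from a single reporter, so cross-check with tcf21.

Build the activation map from fibroblast density and in situ signal for postnb and fn1a/b within fibroblasts, binned by wound distance. Your existing volumes can be presented as maps of unidentified interstitial Acta2+ cells. They support neither the label "myofibroblast-like" nor claims about contraction or scarring.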